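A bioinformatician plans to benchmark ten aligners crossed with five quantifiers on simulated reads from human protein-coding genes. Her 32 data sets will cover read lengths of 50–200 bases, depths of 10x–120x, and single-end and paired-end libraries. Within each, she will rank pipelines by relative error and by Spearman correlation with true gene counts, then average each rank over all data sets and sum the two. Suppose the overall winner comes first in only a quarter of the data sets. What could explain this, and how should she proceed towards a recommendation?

I first count the competitors. With fifty pipelines, coming first in eight of 32 data sets is far above the one in fifty expected if all were equivalent. Averaging ranks also rewards consistency, so a pipeline that is always second or third can beat one that alternates between first and twentieth.

Then I picture a read passing through. If it comes from a unique exon, nearly every aligner puts it in the same place and every quantifier credits the same gene. Its fate differs mainly when it crosses a junction or matches several paralogues. Good pipelines handle most of these cases similarly, so their scores can be almost tied, and ranking turns tiny differences into changes of winner.

Could having a mate change its fate enough to make pooling misleading? A mate can resolve an ambiguous placement, and tools differ in how they treat discordant pairs. To overturn the recommendation, though, that would have to drop the overall winner materially behind in one library type. Pairing tends to help most competent pipelines in the same direction, and a pipeline that did badly across a large share of the data sets would struggle to have the best mean rank. I would expect some shuffling among the leaders, with a wholesale reversal unlikely. Her existing results can show this directly.

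My reading is that the winner is a consistently good pipeline among several close rivals, with read length, depth and pairing deciding narrow contests. She should keep the planned ranking, then look at the leaders' actual errors and correlations, including their worst shortfall from the best, split by those three factors. If the gaps are small, she can recommend the winner as the default for data like these simulations and name the near ties, letting speed and usability separate them. A condition-specific recommendation is needed only where another pipeline has a substantial, consistent advantage.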